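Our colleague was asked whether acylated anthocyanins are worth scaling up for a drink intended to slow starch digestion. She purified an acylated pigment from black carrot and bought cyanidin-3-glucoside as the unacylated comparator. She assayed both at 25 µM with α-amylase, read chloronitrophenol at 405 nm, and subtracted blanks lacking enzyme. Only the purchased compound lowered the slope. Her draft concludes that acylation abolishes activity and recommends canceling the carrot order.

The recommendation is premature. Black carrot isolates, acylated or not, can overstate chloronitrophenol release despite blank subtraction, so her apparent acylation effect could be hidden inhibition.

She should compare both pigments and an uninhibited control by single-injection calorimetry, at 100 µM and again at 25 µM. After adding enzyme, she should record baseline-corrected power to completion and calculate rate as initial substrate concentration × power/total heat. If the isolate inhibits at 25 µM only by calorimetry, those rates should guide purchasing. Other groups' findings conflict, so her own material needs this test.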